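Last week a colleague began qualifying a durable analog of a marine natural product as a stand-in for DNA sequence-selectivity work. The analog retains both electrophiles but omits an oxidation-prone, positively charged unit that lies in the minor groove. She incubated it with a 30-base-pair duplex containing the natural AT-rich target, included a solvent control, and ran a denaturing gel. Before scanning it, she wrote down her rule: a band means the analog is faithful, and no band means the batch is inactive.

Neither half of her rule holds. A band cannot show that this site is preferred, and an empty lane could come from an active compound that prefers another site.

The omitted unit may have stabilized binding in AT-rich DNA while colliding with guanine amino groups in GC-rich DNA. With both influences gone, the remaining scaffold sets the order, and the natural target could drop to the bottom. This outcome is not well established across compounds, so she needs a direct comparison.

She should test the analog and the natural product on single-site duplexes bearing one or two GC replacements at central, reacting and flanking positions. The duplexes the natural product rejects matter most. She should match pH, keep each agent's strongest substrate short of saturation, and rank the crosslinked share of total band intensity within each agent.

Heat depurination, piperidine cleavage and fragment analysis will then locate adducts, including those on just one strand. Intact mass will check composition, though not isomer identity. The analog qualifies only if both rankings and reaction sites coincide.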